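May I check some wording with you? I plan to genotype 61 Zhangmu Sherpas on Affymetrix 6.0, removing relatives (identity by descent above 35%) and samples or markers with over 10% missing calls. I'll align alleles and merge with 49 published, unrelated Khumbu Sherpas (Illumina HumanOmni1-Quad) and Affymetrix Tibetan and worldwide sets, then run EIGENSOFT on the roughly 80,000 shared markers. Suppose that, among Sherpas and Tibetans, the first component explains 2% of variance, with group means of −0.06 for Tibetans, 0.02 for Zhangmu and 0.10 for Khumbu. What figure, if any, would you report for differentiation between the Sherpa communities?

I'd report a separation of 0.08 between the community means on PC1. For wording, try: "On PC1, which explained 2% of variance, Zhangmu Sherpas (0.02) lay midway between Tibetans (−0.06) and Khumbu Sherpas (0.10)."

The 2% describes variation among all the individuals, Tibetans included, so it belongs to the axis. The 0.08 is a distance in this particular analysis. If you want a figure comparable across studies, calculate pairwise FST from the genotypes.

I do pause over Khumbu being the only one of the three typed on Illumina. Could the array produce that gap? It would take systematic calling differences across many markers, or gross errors at a sizeable subset. But once alleles are aligned and poorly called markers removed, these platforms usually agree on over 99% of genotypes. That implies typical allele-frequency shifts well under one percentage point, whereas an axis like this reflects shifts of roughly several points or more. Since contributions to variance go as the square, the array's share should be small.

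Also, Zhangmu and the Tibetans were both typed on Affymetrix, yet they sit 0.08 apart on the same axis. If PC1 were essentially a platform axis, they would cluster together with Khumbu off alone. So I'm comfortable describing this as population structure, with Zhangmu closer to Tibetans than Khumbu is.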